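Organisms in simplified laboratory conditions often yield to chemicals that they withstand in more natural ones.

The drug targocil, for example, blocks export of a cell wall polymer and stops Staphylococcus aureus growing in broth. In human serum, the bacteria can go on accumulating that polymer at far higher doses. The readouts differ and the cause is unknown, but the broth result is a poor guide.

In general, sensitivity belongs to an organism and its circumstances together.

**Exercise**

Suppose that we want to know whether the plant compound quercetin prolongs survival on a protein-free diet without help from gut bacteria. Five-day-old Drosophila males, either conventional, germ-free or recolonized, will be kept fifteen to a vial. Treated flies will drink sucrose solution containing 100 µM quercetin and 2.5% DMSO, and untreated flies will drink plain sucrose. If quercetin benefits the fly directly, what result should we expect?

**Solution**

One group lacks part of its natural setting, and so may be harmed by something that the others shrug off. Germ-free flies correspond to the bacteria in broth, conventional flies to those in serum, and DMSO to the drug. Expect the benefit to shrink or reverse in germ-free flies, falsely suggesting that quercetin needs bacteria to work.

The analogy cannot tell us which dose is harmful. It is a particular, unexplained fact that 2.5% DMSO can kill germ-free adults in days although conventional adults tolerate it. Further controls would identify those deaths without undoing them.

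Since the question requires germ-free flies, change the solvent level. Use 0.25% throughout, adding 250 µL of 40 mM stock per 100 mL. Give each microbial condition, recolonized included, both vehicle and solvent-free vials. If the two agree, judge quercetin against that condition's vehicle. Otherwise, reduce the DMSO and repeat.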